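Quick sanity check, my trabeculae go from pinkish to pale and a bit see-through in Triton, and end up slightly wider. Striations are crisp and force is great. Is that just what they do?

Yes, that's just what they do. Triton dissolves the membranes, so myoglobin and other soluble contents wash out, leaving the muscle pale and translucent. The filament lattice also swells once the membrane's osmotic constraint is gone, hence the extra width. Crisp striations and good force mean you have a healthy preparation.

Wash out the Triton, set sarcomere length and carry on. Measure cross-section at the same stage every time, ideally after skinning in relaxing solution, because swelling lowers the calculated force per area.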